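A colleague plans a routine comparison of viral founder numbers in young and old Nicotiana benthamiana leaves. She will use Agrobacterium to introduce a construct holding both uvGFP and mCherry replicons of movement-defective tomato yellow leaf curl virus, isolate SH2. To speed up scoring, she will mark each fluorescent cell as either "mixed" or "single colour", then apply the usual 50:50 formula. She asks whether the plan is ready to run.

The scoring discards essential information. With such a construct, green can supply far fewer founders than red; the cause is unknown. Mixed cells then become rarer, so her formula gives only a lower bound and can miss up to about half the founders. She should tally green-only (G), red-only (R) and mixed (B) cells. Assuming independent Poisson founders, ln(1 + B/R) estimates the green mean and ln(1 + B/G) the red, though accuracy against known numbers isn't established. She should split the "single colour" column and report the summed means and colour shares for each leaf age.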